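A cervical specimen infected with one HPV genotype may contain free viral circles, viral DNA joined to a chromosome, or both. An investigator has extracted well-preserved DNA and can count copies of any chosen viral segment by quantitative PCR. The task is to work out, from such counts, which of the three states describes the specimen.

A template contributes signal only if it is continuous from one primer to the other. Integration opens the viral circle at a variable position, usually sparing E6/E7.

Suppose there are C circles and I integrated copies sharing one disruption. The E6/E7 count is C + I. An interrupted amplicon counts only C, giving a ratio of C/(C + I). Every uninterrupted amplicon gives 1, exactly as if nothing had integrated.

Detection therefore depends on coverage. A few 100-base targets in E1 and E2 leave most positions unwatched. Instead, cover E1, E2, E4/E5, L2 and L1 with five adjoining amplicons of 1–2 kb, each with its own standard curve. Make the reference similarly long so that random fragmentation affects all targets alike.

Since perhaps only one amplicon falls, averaging dilutes the evidence. Use R = min(amplicon copies ÷ E6/E7 copies). Provisionally read R below 0.1 as integrated, 0.1–0.9 as mixed and above 0.9 as presumed episomal, checking that boundary against intact controls.

The limits follow too. Large C pushes R toward 1, complete tandem integrants resemble circles, and deleted circles resemble integrants.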